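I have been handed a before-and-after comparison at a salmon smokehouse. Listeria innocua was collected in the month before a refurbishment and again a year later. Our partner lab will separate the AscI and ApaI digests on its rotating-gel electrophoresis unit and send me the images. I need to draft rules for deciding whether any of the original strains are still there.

I must not make two readable digests a condition of entry. Whatever the apparatus, some L. innocua clones yield no ApaI pattern, so even a dominant survivor could vanish from both sampling rounds. I will match on AscI first. Each ApaI failure gets one retry from a fresh plug. If it fails again while an ApaI control cuts and AscI digests that plug, "ApaI non-typeable" becomes part of its type and it stays in the comparison. Such matches rest on one enzyme, so I will check representatives by sequencing.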